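One band on a Western blot, most protein chemists would assume, means a specific antibody. But with proteins kept folded and lanes heavily loaded, a Sigma-1 receptor antibody can reveal an extra band resembling a large receptor assembly. This band, of unknown origin, persists in cells without the receptor.

A probe's good record in one test does not identify everything it lights up in another.

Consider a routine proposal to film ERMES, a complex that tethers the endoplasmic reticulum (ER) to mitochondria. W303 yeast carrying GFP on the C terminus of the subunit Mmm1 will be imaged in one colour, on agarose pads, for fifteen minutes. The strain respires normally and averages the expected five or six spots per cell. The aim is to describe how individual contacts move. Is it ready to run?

The reassurances concern the reporter's overall behaviour, while the conclusions concern each object it marks. A minority of impostors can pass such checks unnoticed. Healthy growth corresponds to the clean blot, and an unverified spot to the extra band, so an oddly moving spot might be announced as a new kind of contact. The remedies differ, though. A knockout exposes the false band, whereas removing tagged Mmm1 would erase true and false spots alike.

The plan needs another colour. In about a quarter of cells, for reasons unknown, C-terminally tagged Mmm1 gathers away from mitochondria, without detectable partner subunits. Tag Mdm12 or Mdm34 at its own locus, add a mitochondrial matrix marker, and record whole-cell stacks in 0.2–0.3 µm steps. If Mmm1 must stay, confirm that each tracked spot adjoins a mitochondrion throughout the movie, ideally with a second subunit present.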